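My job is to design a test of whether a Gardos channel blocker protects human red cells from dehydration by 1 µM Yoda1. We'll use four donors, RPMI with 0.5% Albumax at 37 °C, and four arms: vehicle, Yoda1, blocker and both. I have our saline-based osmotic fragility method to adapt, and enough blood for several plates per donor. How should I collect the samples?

People will ask whether the blocker itself alters fragility, but its own arm covers that. My concern is adapting a method whose waiting time was settled under other conditions. Wherever a process runs slower, the old cutoff catches it before it shows. Rats that are late to favour a nicotine lever get labelled non-learners in just this way.

If I kept the saline timing, my Yoda1 arm would be the mislabelled learner. With no dehydration to prevent, even an excellent blocker would appear useless.

Half an hour suffices for this dose in saline with 2 mM calcium, but RPMI/Albumax requires about 6 hours, probably because it is calcium-poor. I should expect no separation from vehicle through about 3 hours. I'll collect all arms at 0.5, 3, 6 and 24 hours, include the half-hour saline treatment as a positive control, and judge protection only where Yoda1 alone has clearly shifted the curve.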